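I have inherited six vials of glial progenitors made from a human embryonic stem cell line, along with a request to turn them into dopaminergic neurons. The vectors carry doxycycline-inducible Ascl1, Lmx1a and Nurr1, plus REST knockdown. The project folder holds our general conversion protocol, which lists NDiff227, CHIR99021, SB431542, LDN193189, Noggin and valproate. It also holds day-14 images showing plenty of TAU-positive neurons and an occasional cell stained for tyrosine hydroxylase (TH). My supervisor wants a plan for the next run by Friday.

Images like these arise when the factors succeed in making neurons but the medium gives little support to a TH-positive identity. Our recipe is also used for fibroblasts, which benefit from the chemical help. In glial progenitors, both the NDiff227 base and the cocktail, especially CHIR99021, hold TH down. TAU can look much the same either way, so it gives no warning. Changing both base and additives should raise TH efficiency roughly tenfold, and I will build the run around that.

1. The day after transduction, I will add 2 µg/mL doxycycline in glial medium and maintain it throughout.
2. On day 3, I will switch to Neurobasal with B27, containing 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. These trophic doses are customary and have not been optimized.
3. I will leave out CHIR99021, SB431542, LDN193189, Noggin and valproate entirely, since even a short early exposure can cost TH cells.
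4. Because this line is new to me, I will cross base media with full cocktail, cocktail lacking CHIR99021 and no cocktail, using independent batches. The evidence is thin on which of the better media is best.
5. On day 14, I will count TH-positive cells per well and as a fraction of TAU-positive neurons.
6. I will stain for Ki67 and GFAP too. Unconverted glia keep dividing in the simpler medium, so I expect about twice the proportion of cycling cells. Stronger glial signals in bulk RNA need not mean worse neurons.
7. I will confirm identity with DDC and measure potassium-evoked dopamine release around day 21. Pacemaker firing may still be missing at five weeks, so I will not call the cells mature.

I will label this plan as being for glial progenitors only. Adult fibroblasts prefer a different base and lose much of their neuronal yield without the cocktail.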